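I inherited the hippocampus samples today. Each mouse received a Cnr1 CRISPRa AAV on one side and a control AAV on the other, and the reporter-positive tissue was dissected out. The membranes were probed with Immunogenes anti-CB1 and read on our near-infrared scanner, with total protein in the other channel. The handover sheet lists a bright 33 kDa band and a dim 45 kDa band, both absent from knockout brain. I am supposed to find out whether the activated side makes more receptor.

My instinct is to use the bright band, but the knockout tells me only that it needs Cnr1. It might ignore extra transcription. In cultured mouse neurons, this antibody's dim ~45 kDa band tends to increase two- to fivefold while ~33 kDa stays flat. In well-transduced hippocampus, I should expect less, perhaps just under double. Fluorescence detection won't rescue a summed measurement either. If the dim band supplies 15% of the signal and doubles, the total gains just 15%.

So I'm recording ~45 kDa as primary before I open the scans. I need a dilution series to show that each band reads linearly. Then I'll draw separate boxes, subtract background, normalize to total protein and divide by each band's control-side mean. I'll keep hemispheres paired in the statistics and report both bands by size, without calling either one immature.

Not every lab gets this pattern, so I must test it here. I'll check that mRNA moves in the same direction and run spare lysate with a second CB1 antibody.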